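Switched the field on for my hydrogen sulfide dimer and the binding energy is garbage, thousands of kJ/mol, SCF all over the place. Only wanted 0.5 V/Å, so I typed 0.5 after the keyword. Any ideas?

Your program is almost certainly reading that 0.5 as atomic units. One atomic unit is 51.42 V/Å, so you applied about 26 V/Å, easily enough to strip electrons from the molecules and wreck the SCF. For 0.5 V/Å, you want 0.00972 atomic units. Check the keyword's syntax and the field echoed in the output, since some programs use scaled integers. In Gaussian, for example, it would be Field=Z+97.

Restart from your zero-field geometry and orbitals, discarding anything saved by the failed run. Turn off symmetry and automatic reorientation, and calculate both monomers in the same field and orientation as in the dimer. Otherwise, their own response to the field gets counted as binding. Expect roughly 7 kJ/mol of binding at zero field, changing by perhaps a few kJ/mol depending on direction.

If the SCF still wanders, step through 0.002, 0.005 and 0.00972, reading in the previous orbitals each time. This is still a strong field, and very diffuse functions can let electron density leak away, so look for a sudden jump in the dipole and try a less diffuse basis if you see one. Start with single points, because such a floppy dimer will tend to rotate or rearrange during optimization.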